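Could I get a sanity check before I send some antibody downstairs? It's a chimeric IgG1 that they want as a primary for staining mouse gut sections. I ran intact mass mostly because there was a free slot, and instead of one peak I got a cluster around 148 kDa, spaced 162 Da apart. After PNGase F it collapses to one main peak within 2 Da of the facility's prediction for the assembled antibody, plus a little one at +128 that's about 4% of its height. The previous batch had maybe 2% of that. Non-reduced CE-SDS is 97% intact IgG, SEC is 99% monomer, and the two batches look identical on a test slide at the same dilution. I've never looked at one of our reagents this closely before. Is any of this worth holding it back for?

No, send it down. Those results describe a normal, clean IgG1.

The 162 Da spacing is one hexose, mostly reflecting different numbers of galactoses on the two Fc glycans. Antibodies made in mammalian cells routinely give this cluster, and its collapse after PNGase F confirms the explanation. A match within 2 Da is very good for a molecule this size.

The +128 peak is almost certainly a C-terminal lysine left on one heavy chain. Carboxypeptidases remove most of these during culture, and the remainder varies between batches, so 2% versus 4% is unremarkable. It sits at the opposite end from the binding sites and won't affect staining. Your CE-SDS and SEC numbers are both good, and the matching test slide is the most relevant evidence of all.

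Give them the concentration, buffer, batch number and dilution you tested, and tell them the species of the constant regions, since their secondary has to recognize those. Keep the spectrum as a reference for the next batch.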